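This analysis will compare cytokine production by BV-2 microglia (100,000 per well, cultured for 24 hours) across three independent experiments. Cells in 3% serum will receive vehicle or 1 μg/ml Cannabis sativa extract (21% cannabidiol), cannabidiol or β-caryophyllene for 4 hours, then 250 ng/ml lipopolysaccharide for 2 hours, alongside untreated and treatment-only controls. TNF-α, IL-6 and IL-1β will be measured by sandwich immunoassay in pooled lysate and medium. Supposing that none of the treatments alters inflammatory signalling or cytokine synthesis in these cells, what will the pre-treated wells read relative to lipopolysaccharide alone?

With signalling and synthesis unaffected, a difference would require the pre-treated wells to contain fewer productive cells or to yield their cytokine differently. Cell death deserves consideration because it would lower output, and treatment-only controls, already near baseline, would not reveal it. However, 1 μg/ml corresponds to about 3.2 μM cannabidiol or 4.9 μM β-caryophyllene, and the extract supplies only about 0.7 μM cannabidiol. Cannabidiol toxicity generally becomes a concern nearer 10 μM and above, particularly without serum or over longer exposures. Here, serum binding lowers the free concentrations, exposure totals only six hours, and two hours of lipopolysaccharide adds little lethal stress. A convincing false suppression would require losing roughly a fifth or more of the cells, which is unlikely. Six hours is also too short for altered growth to change cell numbers much.

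A treatment might instead shift cytokine between cells and medium, but pooling lysate with medium captures both fractions. IL-1β will be largely intracellular precursor at this time, and any under-detection of that form should apply equally across groups.

The pre-treated wells should therefore read essentially the same as lipopolysaccharide alone, about 100% within experimental scatter, for all three cytokines. TNF-α should be clearly elevated over untreated cells, with IL-6 and IL-1β probably rising more modestly at two hours, while treatment-only wells remain near baseline.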